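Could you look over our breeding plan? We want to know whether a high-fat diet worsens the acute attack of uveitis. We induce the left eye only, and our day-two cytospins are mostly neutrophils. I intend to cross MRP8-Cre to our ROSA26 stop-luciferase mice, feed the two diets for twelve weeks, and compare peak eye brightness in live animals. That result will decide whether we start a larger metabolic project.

You could wrongly conclude that diet makes no difference, because MRP8-Cre (S100A8-Cre) can miss even heavy neutrophil influx in live eyes, possibly through skin glow. Cross to LysM-Cre, accepting broader myeloid labeling for better contrast. This preference rests on little evidence, so before starting the diets, check in a few intact mice that induction gives more contrast than baseline or sham injection. Background drifts, so calculate contrast at every session as (left eye flux − right eye flux) / crown fur flux. Compare diets on that value, and measure neutrophil proportions by flow cytometry.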